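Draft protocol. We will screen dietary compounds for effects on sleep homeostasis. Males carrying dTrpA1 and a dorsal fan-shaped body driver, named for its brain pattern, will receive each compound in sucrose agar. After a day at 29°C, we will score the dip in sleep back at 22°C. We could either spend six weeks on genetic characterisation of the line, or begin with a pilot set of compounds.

Comments. Every hit will be interpreted through one label, whose name describes only the place where someone looked. Such labels often cover other populations, whose properties get booked to the named one. Among mouse abdominal immune cells, the supposed macrophage marker CD115 also brings apparent dendritic cells into the count.

Your driver may bring in ventral nerve cord neurons, and compounds acting on those would be misfiled as homeostatic regulators. Induced sleep and the subsequent dip can depend on different cells, with the dip probably originating in the cord. This is known for just one driver, so characterise yours first.

1. Build flies with and without tsh-Gal80, a repressor of Gal4 in the cord, and parental controls for both.
2. Image GFP at identical settings, requiring loss of cord signal and retention of the target.
3. Run everything together through baseline, 24 hours at 29°C and a full recovery day.
4. Test the effect of Gal80 on induction and on the dip separately.
5. If both survive, screen with Gal80 present. If the dip vanishes despite comparable induction, choose another assay of homeostasis.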